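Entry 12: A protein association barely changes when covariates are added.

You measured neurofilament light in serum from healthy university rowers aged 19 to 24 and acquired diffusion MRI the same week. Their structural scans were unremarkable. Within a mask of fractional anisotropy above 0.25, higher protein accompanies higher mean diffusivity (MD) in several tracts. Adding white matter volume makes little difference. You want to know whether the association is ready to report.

Confirm first which fluid was assayed, because that decides whether the usual model needs extending.

A stable coefficient can mislead when the protein comes from cerebrospinal fluid (CSF) and ventricular size varies widely, as it does in older adults. Larger ventricles may dilute the protein while their fluid contaminates nearby voxels and raises MD. The resulting negative slope can survive both an anisotropy threshold and adjustment for white matter volume. Such data call for refitting each protein with ventricular volume corrected for head size.

Your protein was measured in serum. Ventricular volume does not set the volume in which a blood protein is dissolved, so that dilution route is absent. Healthy young adults with unremarkable scans also give you no reason to suspect ventricular enlargement. Continue with the ordinary analysis.

1. Check assay duplicates, plate effects and values below the quantification limit.
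2. Inspect the diffusion images for motion and registration errors, and confirm that the masks lie within white matter.
3. Plot the concentrations, and take logarithms if a long upper tail would dominate the fit.
4. For each tract, fit MD ~ protein + age + sex + your other planned covariates. Keep the white matter volume model as a sensitivity analysis, using the same participants.
5. Examine the residuals and make sure that no single rower drives the slope.
6. Correct for the number of tracts tested.
7. Give the coefficient and confidence interval for every tract, including those with no clear association.

If these routine checks pass, report that higher serum neurofilament light is associated with higher MD in the tracts concerned. No correction for ventricular dilution is needed. As with any measurements taken at one time point, the association alone does not establish injury or its cause.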